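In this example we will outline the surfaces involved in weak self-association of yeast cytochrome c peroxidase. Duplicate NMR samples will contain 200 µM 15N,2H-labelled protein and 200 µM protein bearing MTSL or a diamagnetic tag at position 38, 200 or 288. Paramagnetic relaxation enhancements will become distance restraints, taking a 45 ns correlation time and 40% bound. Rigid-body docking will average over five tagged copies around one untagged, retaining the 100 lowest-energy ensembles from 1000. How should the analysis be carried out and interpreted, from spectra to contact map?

I start with the nitroxide, which could stay attached, be reduced or come off. Reduction weakens the enhancements, while free label adds diffuse surface effects. With desalted, reductant-free samples and labelling checked by EPR, neither should create coherent patches specific to each tag position. The tagged protein lacks 15N, so the effects I observe are intermolecular.

Next I follow the observed protein, which can remain free, meet a tagged partner or meet another untagged molecule. Only about half its encounters are paramagnetic, and 40% bound is an assumption. However, distance depends on the sixth root of population and, approximately, correlation time. A twofold error shifts distances by about 12%, and even tenfold changes them by a factor of roughly 1.5. That affects fitted geometry but preserves which residues are most enhanced.

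Finally, the signal is shared among five docked copies. Could that be too few? Inverse sixth-power averaging is dominated by close approaches, so a few copies can represent the main patches of a much larger ensemble. I would check that the fit levels off around five, but expect little change in the outline. Encounters far from all three tags are left out at any ensemble size.

I would therefore proceed. I would take paramagnetic-to-diamagnetic intensity ratios for resolved amides, normalise to unaffected residues, and convert them to enhancements using diamagnetic linewidths and transfer times, with errors from noise and duplicates. After population scaling, the Solomon–Bloembergen relation gives distances, with vanished peaks supplying upper bounds and unaffected peaks lower bounds. I would dock against all three datasets, averaging inverse sixth powers over copies and tag conformers, compare back-calculated enhancements with the data, and count residue contacts across the best 100 ensembles, repeating at lower bound fractions. Recurring patches outline the preferred self-association surfaces, without establishing a unique dimer, a five-to-one stoichiometry or an affinity.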